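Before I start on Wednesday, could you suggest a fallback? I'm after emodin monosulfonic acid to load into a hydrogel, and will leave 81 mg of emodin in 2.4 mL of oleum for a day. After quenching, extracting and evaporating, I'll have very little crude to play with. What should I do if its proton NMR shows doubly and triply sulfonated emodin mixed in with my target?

Most people would reach for a column, but that would remove compounds that are on their way to becoming your target. In acetonitrile/hexane at room temperature, the doubly and triply sulfonated components of this emodin crude lose their additional sulfonic acid groups in around three hours, leaving just one monosulfonic acid. You can expect to isolate it in roughly 75% yield.

Stir your residue in that solvent pair and repeat the proton NMR at one and three hours. Once a single set of three aromatic protons remains, purify on silica with 10:1 ethyl acetate/ethanol.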